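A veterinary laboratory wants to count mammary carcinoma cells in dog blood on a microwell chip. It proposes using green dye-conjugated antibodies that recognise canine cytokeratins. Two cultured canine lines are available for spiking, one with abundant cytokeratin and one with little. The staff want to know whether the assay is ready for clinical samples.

**Why isn't success with the rich line enough?**
Green direct cocktails find most rich cells yet miss about nine-tenths of low-cytokeratin human lung cancer cells in spiked blood on microwell chips. If canine cells follow suit, counts would be far too low.

**What is the alternative?**
Unlabelled antibodies followed by a fluorescent secondary detect roughly half to three-quarters of those lung cells.

**How should the staff choose?**
They should spike tracker-labelled cells of the weak line, stain matched aliquots both ways and compare the fractions of tracked cells called positive. They should keep the conjugates if both score similarly well, and switch if the conjugates score much lower.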